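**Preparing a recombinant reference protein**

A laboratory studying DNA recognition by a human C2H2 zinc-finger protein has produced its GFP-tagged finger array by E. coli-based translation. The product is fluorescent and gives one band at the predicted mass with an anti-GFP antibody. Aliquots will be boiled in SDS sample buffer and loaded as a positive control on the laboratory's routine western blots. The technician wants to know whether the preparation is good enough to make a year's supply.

The bacterial preparation is suitable. Expression source is critical when a zinc-finger array must select DNA in SELEX. For that purpose, wheat germ extract is the first choice, since bacterial products and human lysates often yield no motif despite normal fluorescence and blots.

These aliquots, however, will be boiled in SDS, so their ability to bind DNA is irrelevant. They need only the right size and the antibody's epitope, and the blot demonstrates both. Scale up the same reaction, choose a loading that gives a clear, unsaturated band, and freeze single-use portions.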